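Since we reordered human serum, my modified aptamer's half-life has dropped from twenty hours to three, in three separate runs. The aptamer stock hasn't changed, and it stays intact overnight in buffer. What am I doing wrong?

Probably nothing. The new serum most likely has more nuclease activity, which can shift a modified aptamer's half-life tenfold or more between human sera. Check both labels, since the old one may have been heat-inactivated or processed differently.

Run old and new serum side by side, or use another supplier's if the old is gone. Keep the serum percentage identical, sample at 0, 5, 15 and 30 minutes and 1, 3, 8 and 24 hours, and include a clinically validated benchmark of similar chemistry, such as the pegaptanib oligonucleotide. If both oligos decay faster in the new lot, you have your answer. If the band fades without shorter fragments, try proteinase K before extraction, because protein binding can mimic degradation.

Then reserve at least three separate sera, including the most active, freeze single-use aliquots and report half-lives by lot. Three hours in harsh serum may be fine. If your aptamer consistently trails the benchmark, or decays too fast for your application in ordinary sera, add a 3′ inverted dT or, if already capped, protect the cleavage sites.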